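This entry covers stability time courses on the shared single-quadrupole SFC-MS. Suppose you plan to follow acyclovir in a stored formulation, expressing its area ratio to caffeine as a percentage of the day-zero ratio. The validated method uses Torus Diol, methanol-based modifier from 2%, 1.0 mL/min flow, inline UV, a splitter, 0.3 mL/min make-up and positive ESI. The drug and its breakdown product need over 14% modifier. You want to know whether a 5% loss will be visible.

1. Check caffeine's area precision before storing samples. These conditions give about 15% relative standard deviation (RSD) in MS, enough to hide your loss, even with make-up and constant retention. Spray pulsing is the probable explanation.
2. Inject one mixture six times from 2% and six times from about 10%, recording UV and MS. Test before switching, because a change means revalidation and the higher start's record of helping is only anecdotal.
3. Calculate 100 × standard deviation / mean for caffeine and acyclovir areas in each detector. UV sees the peaks before the spray does, so scatter found only in caffeine's MS areas points to the MS end.
4. Inspect the separation at 10%, because the drug must remain resolved from its breakdown product.
5. If UV also scatters or 10% fails to help, examine diluent, injection volume, points per peak and integration, since each can disturb areas.
6. Keep 2% if it is already precise, which spares you revalidation. If 10% cuts the scatter and preserves separation, revalidate at 10% before measuring day zero.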